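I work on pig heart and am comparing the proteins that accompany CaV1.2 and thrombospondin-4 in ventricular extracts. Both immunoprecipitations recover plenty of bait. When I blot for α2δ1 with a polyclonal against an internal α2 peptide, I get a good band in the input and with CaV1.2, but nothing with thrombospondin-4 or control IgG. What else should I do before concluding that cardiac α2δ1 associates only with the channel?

Most people would load more eluate and expose for longer. That helps if the protein is scarce, but it may do little if thrombospondin-4 binds a form of α2δ1 that your antibody barely recognizes. Your positive lanes show only that some forms are visible. The decisive change is to score both pull-downs at other epitopes.

1. Obtain antibodies to the α2 N terminus and to δ1 that react with the pig protein. The first is your main readout and the second confirms it.
2. Repeat the precipitations and reserve some washed beads. Elute the rest under reducing conditions and make three replicate blots, one per antibody, all with input and IgG lanes.
3. Use gradient gels and 0.2 µm PVDF, because α2 runs at 140–150 kDa while δ1 is only about 17 kDa without sugars. Pick secondaries that will not reveal overlapping IgG chains.
4. Heat the reserved beads at 100°C for 10 minutes in pH 7.7 phosphate buffer containing 0.5% SDS and 1% β-mercaptoethanol. Cool, add octylthioglucoside to 0.65%, and digest with PNGase F at 37°C for 18 hours alongside a mock reaction. Probe with both α2 antibodies. Genuine α2 should drop to about 100 kDa.
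5. Image entire lanes, and log anything near 75 kDa separately as possible degraded α2.
6. Calculate internal signal divided by N-terminal signal from unsaturated images. If the baits differ, rerun with matched N-terminal signals to rule out simple sensitivity.

Count thrombospondin-4 as associated if the N-terminal and δ1 bands reproducibly exceed IgG, even if your polyclonal stays blank. If all three probes remain negative with good bait recovery, report no detectable association.

The evidence for this problem is slim and comes from brain, so your blots will have to settle it for heart. Blame sugars only if digestion restores the missing signal, since a shift alone does not show masking.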